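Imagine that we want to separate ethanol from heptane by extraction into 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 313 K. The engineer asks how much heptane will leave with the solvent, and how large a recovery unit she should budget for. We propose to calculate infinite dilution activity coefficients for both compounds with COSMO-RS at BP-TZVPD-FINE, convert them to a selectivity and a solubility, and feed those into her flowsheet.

Notice that we have an alkane and a small alcohol together in a diethyl phosphate liquid. FINE treats them very differently. It usually gets ethanol within about 30%, but makes heptane's coefficient roughly ten times too large.

Now follow that error downstream. Selectivity is heptane's coefficient divided by ethanol's, so it is inflated about tenfold. The mole-fraction solubility of a sparingly soluble liquid is approximately the reciprocal of its coefficient, so we would budget for about a tenth of the heptane actually carried over.

Start instead with BP-SVP-AM1 for heptane. It is the cheapest level and the closest, although its low values will overstate carryover. Keep FINE for ethanol.

Findings vary from lab to lab, so test those choices. Run both levels and BP-TZVP against two or three measured alkanes and as many alcohols, all on the same mole-fraction basis. For each family, take the root mean square of ln(predicted/measured). If the best level's error fits the engineer's margin, size the unit with it. Otherwise, size it from measured coefficients.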